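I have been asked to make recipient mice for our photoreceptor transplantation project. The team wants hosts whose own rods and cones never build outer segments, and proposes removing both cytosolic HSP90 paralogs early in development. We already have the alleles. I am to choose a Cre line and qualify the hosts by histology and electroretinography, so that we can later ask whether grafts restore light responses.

What does a graft need from its host? It needs working retinal pigment epithelium (RPE), an orderly retina and an animal that survives. Every tissue requires cytosolic HSP90, so wherever Cre acts, I should expect damage.

That rules out grabbing any available Crx-Cre. The 12-kb promoter version reaches the RPE and brain, and with this deletion it gives whorls, runting, bad teeth and early death. I will request the 219-kb BAC-Crx-Cre by name. It should still block outer segments while leaving lamination and growth normal. Both versions would pass my test for lost light responses, so that test cannot choose between them.

I will confirm the construct, then cross it to a tdTomato reporter and inspect photoreceptors, RPE and bipolar cells. RPE deletion has not been proved to cause the whorls, but I need that layer intact regardless. Next I will stain sections for HSP90, check layering at postnatal day 9, and record around day 15. Few photoreceptor rows may remain by day 17, so I will section then before scheduling surgery.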